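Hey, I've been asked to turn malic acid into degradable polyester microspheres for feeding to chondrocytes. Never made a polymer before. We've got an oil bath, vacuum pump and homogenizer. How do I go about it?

I'd melt-condense it with a diol, then emulsify.

1. Stir equimolar L-malic acid and 1,8-octanediol at 120 to 130 °C for two hours, ideally under nitrogen.
2. Apply vacuum through a cold trap at 110 to 120 °C for 12 to 24 hours. Stop while samples still dissolve in dichloromethane, since overcooking crosslinks it.
3. Dissolve, precipitate into cold methanol, dry, and check by NMR and GPC.
4. In a hood, homogenize 100 mg in 2 mL dichloromethane into 20 mL of 2% PVA, around 10,000 rpm for two minutes.
5. Stir off the solvent overnight, wash three times in sterile water, and freeze-dry with sucrose.

If it's too sticky, blend with PLGA before trying 1,10-decanediol. The diol is released as the particles degrade, and decanediol can be more toxic than octanediol. Chondrocytes may tolerate it, but compare viability and matrix production with both kinds of particle before switching. Aim for about 1 µm for uptake, and try 10 to 100 µg/mL alongside malate and diol controls.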